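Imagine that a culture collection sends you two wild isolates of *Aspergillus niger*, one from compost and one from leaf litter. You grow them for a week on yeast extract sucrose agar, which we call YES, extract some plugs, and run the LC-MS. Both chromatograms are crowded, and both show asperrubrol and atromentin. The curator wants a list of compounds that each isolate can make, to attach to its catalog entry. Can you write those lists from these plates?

You can. YES causes trouble when you ask whether a compound needs the regulator LaeA. Mutants lacking LaeA still make asperrubrol and atromentin on it, so you would use Czapek yeast autolysate agar to expose that requirement. But look at what the curator requested. These are wild isolates, and you are making no claim about regulation. Every fungal product you identify demonstrates an ability, and a generous medium helps you find more of them. Go ahead and list the compounds, state the growth conditions, and keep using YES.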